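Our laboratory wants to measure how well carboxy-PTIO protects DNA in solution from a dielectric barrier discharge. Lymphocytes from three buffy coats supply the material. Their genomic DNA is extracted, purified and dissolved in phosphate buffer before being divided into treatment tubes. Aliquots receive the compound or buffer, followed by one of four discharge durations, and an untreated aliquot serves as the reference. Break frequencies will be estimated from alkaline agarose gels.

The analysis will use the ordinary comparison of exposed samples with and without scavenger. That comparison becomes unreliable in living cells, where a scavenger can provoke DNA damage and conceal its own protective effect. Here the DNA is purified before it meets the compound. No metabolism, membranes or cellular nucleases remain, so a cell toxicity screen is unnecessary.

For each preparation, we will subtract the untreated break frequency from all readings and plot the remainder against discharge duration. We will use durations at which fragments remain within the gel's resolving range. Protection will be one minus the ratio of induced breaks with carboxy-PTIO to induced breaks with buffer, reported with its variation across preparations.

Fewer breaks will be read as protection, and overlapping curves as no detectable protection. Since scavengers have several targets, naming the responsible species will require an unrelated scavenger or a direct measurement.

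Conclusions will cover naked DNA only. Carboxy-PTIO can harm intact lymphocytes, although evidence across cell systems is mixed, so anyone extending this work to cells should first test it on them without exposure.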